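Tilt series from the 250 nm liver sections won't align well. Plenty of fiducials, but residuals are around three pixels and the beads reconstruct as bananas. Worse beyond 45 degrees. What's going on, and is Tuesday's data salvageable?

Most likely the sections are shrinking and warping under the beam, and Tuesday's data are probably salvageable.

1. Fix mistracked beads, check the tilt axis angle, and solve for grouped magnification and tilt angles.
2. In IMOD, enable local alignments, adding distortion correction if beads cover both surfaces. Improvement, especially where neighboring residuals point together, supports warping. Aim for subpixel residuals.
3. Inspect high tilts for blur from drift or charging and discard affected views. If necessary, trim to ±45 to 50 degrees, accepting more elongation in depth. Straight elongation is normal, whereas curvature means misalignment.

Next time, carbon coat the grids and pre-irradiate with roughly 2,000 electrons per square ångström, covering the wider area seen at high tilt. Check that the grid is firmly clamped and allow longer settling.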